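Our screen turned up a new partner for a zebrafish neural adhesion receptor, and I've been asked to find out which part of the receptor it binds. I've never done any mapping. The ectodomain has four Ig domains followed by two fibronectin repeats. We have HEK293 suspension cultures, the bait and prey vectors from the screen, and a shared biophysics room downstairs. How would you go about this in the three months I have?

I'd make a truncation series and test it in the assay that found the interaction, then confirm the result with purified proteins. The N-terminal Ig domains are the best bet, but neighbouring domains often work together, so don't rely on single domains alone.

Spend the first three weeks cloning, while repeating the original hit in both orientations. Choose boundaries from an AlphaFold model, cutting in the linkers and leaving a few spare residues at each end. Alongside the full ectodomain, make Ig1, Ig1-2, Ig1-3, Ig1-4, Ig2-3, Ig3-4, Ig2-FN2, Ig3-FN2 and FN1-2. Put each in both vectors with a signal peptide, using synthetic genes if you can afford them. Book your biophysics training now.

In weeks four to six, transfect 20 to 30 ml per construct with about 1 µg DNA per ml and harvest after five days. Include BirA if your baits need biotinylation. Check sizes by western blot and normalise concentrations, since poor secretion easily passes for lost binding. Test both orientations, with the full ectodomain and a tag-only control on every plate. You want the smallest fragment that binds, plus a matching deletion that doesn't.

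Use weeks seven to ten to purify the minimal fragment, full ectodomain and partner, and compare affinities by SPR or BLI. Immobilise the biotinylated receptor constructs and use monomeric, freshly gel-filtered partner, starting at about 0.1 to 50 µM because these interactions are often weak. Similar affinities show that you have captured the main site. If your receptor forms homodimers, run the negative fragments by SPR too, since a domain cut from a dimer can fail on the plate yet bind on a chip.

If nothing shorter than Ig1-4 works in either assay, it may form a horseshoe, as in contactins and L1 relatives. In that case, swap in domains from a non-binding paralogue.

Keep the last fortnight for repeats. If you're ahead, model the complex and test a few surface mutations in any confidently predicted interface.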